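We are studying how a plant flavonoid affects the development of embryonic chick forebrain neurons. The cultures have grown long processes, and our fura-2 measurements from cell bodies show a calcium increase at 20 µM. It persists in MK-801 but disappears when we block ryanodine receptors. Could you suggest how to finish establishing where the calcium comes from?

Bring those long processes into the analysis. NMDA receptors cluster on dendrites, so a store-driven signal in cell bodies can hide appreciable entry through them. Repeat your blocker comparisons below, at and above 20 µM, following neurites, somata and the full cellular field separately. Whether chick neurons conceal influx this way is uncertain, so check with ten-minute ⁴⁵Ca uptake even if imaging shows nothing new. Subtract the corresponding flavonoid-free control from every treatment. If MK-801 prevents the added uptake, NMDA receptors contribute, however unresponsive the cell bodies are to that blocker.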